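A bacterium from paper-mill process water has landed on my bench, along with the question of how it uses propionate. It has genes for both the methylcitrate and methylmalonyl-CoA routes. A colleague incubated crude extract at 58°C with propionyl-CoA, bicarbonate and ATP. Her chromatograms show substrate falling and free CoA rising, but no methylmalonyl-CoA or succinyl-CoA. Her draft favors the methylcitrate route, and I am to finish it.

Free CoA is rising, so thioesters are being cleaved, and absorbance cannot tell me which acids are left behind. One could be methylmalonate. At 58°C, the carboxylation product might hydrolyze before the mutase gets it, which would explain both absent peaks and make a search for succinate unreliable too.

First I'll rerun her reaction with 40 mM NaH¹³CO₃, taking samples at 0, 5 and 10 minutes. After drying under nitrogen, with no hot acid, I'll derivatize in MTBSTFA and anhydrous acetonitrile (1:1, 70°C, 30 minutes). GC-MS standards will locate methylmalonate separately from succinate. Any m/z 290 beyond the natural share, about 24% of 289, indicates fixed label. It must build up and depend on ATP and propionyl-CoA.

Hydrolysis remains my guess until spiked methylmalonyl-CoA turns into the acid in this extract.

For the route in living cells, I'll feed propionate that is 10% uniformly ¹³C-labeled. Plentiful M+3 in protein alanine would favor methylcitrate, whereas mostly M+1 and M+2 would fit carboxylation with citric acid cycling. The genes alone decide nothing.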